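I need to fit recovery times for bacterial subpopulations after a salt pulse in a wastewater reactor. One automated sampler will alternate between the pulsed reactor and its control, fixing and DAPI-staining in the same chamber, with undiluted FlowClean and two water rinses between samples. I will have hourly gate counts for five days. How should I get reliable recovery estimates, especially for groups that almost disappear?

Change the wash first: use one part FlowClean to 99 parts ultrapure water throughout the sample path, keeping both rinses. Undiluted cleaner barely outperforms water, and even 10% can distort fingerprints, corrupting the counts you fit.

About 1–4% of each control sample will still reach the next reading, so a vanished group can seem to survive. Measure this as 100 × water-blank concentration / preceding sample concentration, and treat counts near that floor as upper bounds when fitting recovery.

Sticky wastewater samples may behave differently, so check patterns against hand-stained aliquots beforehand.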